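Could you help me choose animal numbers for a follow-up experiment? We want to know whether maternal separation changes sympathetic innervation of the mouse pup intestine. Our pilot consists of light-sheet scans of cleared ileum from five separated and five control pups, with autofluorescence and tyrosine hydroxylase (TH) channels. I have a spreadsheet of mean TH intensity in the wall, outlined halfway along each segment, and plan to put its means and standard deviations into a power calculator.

The usual route is to trust those midpoint outlines, but their variation may partly reflect dissection. A normal-looking segment can have lost its outer muscle and myenteric plexus, probably lowering its mean, while bright mesenteric axon bundles raise another's. Either can distort your sample size, so remeasure first.

1. Code the files and render each whole segment as 3D surfaces from both channels.
2. Search all sides for exposed submucosa, confirming in slices. Retain only stretches where both myenteric and submucosal plexuses are complete, however faintly stained. Drop segments without any.
3. Leaving TH switched on, follow bundles in from outside and remove them, including those lying against the wall.
4. Omit mucosa and lumen, then calculate summed original TH intensity divided by retained volume.
5. Base the power calculation on the new standard deviation and the smallest difference worth detecting, allowing for litter effects and rejected segments.

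Neither bias has an established size, so compare the new values with your spreadsheet. Also check whether one group lost more tissue to trimming.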